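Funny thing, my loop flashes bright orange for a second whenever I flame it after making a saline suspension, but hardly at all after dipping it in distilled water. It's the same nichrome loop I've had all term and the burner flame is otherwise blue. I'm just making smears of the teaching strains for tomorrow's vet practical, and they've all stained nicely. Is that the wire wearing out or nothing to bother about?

It's nothing to bother about. The orange flash is sodium from the saline. As the water boils off, it leaves a trace of salt on the wire, and sodium gives off an intense yellow-orange light in a flame, just as in a school flame test. It lasts only a second because that tiny amount soon vaporises. Distilled water leaves almost no residue, so you've already run the right control: if the wire were responsible, it would do the same after both.

A worn loop looks quite different. It becomes rough, thin or brittle, carries a crust that won't burn off, or no longer closes well enough to hold a film of liquid. If yours still picks up a neat loopful, keep using it.

The colour has no bearing on sterilisation or on your smears, so carry on heating the wire to red heat and letting it cool before touching the next culture. If it spits when wet, bring it into the flame gradually so that it dries first, which avoids scattering live droplets.

Since the slides have stained nicely, you're set for tomorrow. Any unstained spares will keep overnight in a slide box once dried and fixed, and they're handy when a student over-decolourises a Gram.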